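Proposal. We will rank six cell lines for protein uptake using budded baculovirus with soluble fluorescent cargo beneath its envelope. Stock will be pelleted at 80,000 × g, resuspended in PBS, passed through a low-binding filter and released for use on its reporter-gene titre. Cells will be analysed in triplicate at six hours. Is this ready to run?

Review. The release test measures a sturdy component, but the experiment needs an easily lost one. Processing can separate the two unnoticed. In mildly heated yeast, standard stress granule markers survive isolation while another clustered protein goes missing, probably detaching during lysis. Here the genome could survive without the cargo, making receptive lines score as negative.

Please revise the order. Filtering concentrated baculovirus can severely impair protein delivery with only marginal titre loss, probably by shearing envelopes, and low-binding membranes are no assurance. Filter the dilute supernatant through 0.45 µm PVDF before pelleting, then work aseptically without refiltering. Culture a sample for contamination, and release batches on cargo delivery to HEK293T cells at 4–8 hours.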